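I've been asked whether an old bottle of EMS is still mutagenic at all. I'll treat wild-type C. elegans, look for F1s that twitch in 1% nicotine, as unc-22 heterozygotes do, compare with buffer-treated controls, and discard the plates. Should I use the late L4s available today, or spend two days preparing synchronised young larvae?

This means scoring a dominant trait directly after exposing nearly mature parents. DNA damage can take several divisions to become mutation, so some offspring may be mutant in the body alone. That is probably why late treatment yields F1 candidates that don't breed true, and why I'd treat L2s if I wanted strains.

But that does harm only when something depends on inheritance, and these worms are going in the waste. A mosaic that twitches because of an induced mutation is still evidence of an active mutagen. Some of my twitchers may well be mosaics, and a clear excess over the controls would mean the same thing regardless.

I'll use today's L4s, give the usual 50 mM for four hours, and score a few thousand F1s from each group.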